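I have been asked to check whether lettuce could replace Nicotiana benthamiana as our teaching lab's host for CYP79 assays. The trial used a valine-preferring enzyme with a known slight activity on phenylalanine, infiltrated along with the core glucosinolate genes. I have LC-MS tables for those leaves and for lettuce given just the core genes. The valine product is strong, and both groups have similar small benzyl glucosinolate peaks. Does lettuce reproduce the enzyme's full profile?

A quick answer would say that lettuce loses the phenylalanine activity, when the entire peak might be that activity. In N. benthamiana, a busy CYP79 can wipe out the host's benzyl background. The evidence is slim even there, and I cannot assume either outcome for lettuce.

So I need a third group of leaves, carrying an equally active CYP79 that leaves phenylalanine alone. I will run all three together with the same core genes and dose of each strain, then report every product uncorrected, with detection limits.

If both controls keep the same peak, I can justify subtracting. If the new control loses it, our enzyme's peak probably reflects real activity, which I can check through oxime formation in microsomes given only phenylalanine. I won't use that control as a substitute blank.

Meanwhile, equal means allow anything from zero to the whole signal, assuming host output hasn't increased. Extra replicates cannot fix that. I will also compare aliphatic and aromatic core sets before blaming lettuce for any difference in profile.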